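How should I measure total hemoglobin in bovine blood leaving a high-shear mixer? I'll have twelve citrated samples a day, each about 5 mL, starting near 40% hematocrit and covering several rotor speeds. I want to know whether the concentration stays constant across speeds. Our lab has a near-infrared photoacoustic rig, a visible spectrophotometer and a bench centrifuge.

Best answer: Your samples may differ in how much pigment remains inside particles. Measurements made directly on turbid material can respond to that as well as to quantity, perhaps because broken particles scatter less light.

Faster mixing is likely to burst more red cells. If bovine blood behaves like human blood, the photoacoustic rig would show hemoglobin declining with speed even if none were lost.

In concentrated human blood, that reading follows intact-cell hematocrit, dropping roughly 1% per percent lysed despite an unchanged total. So use the spectrophotometer, and bring every sample to the same fully lysed state. Mix well without spinning, add 20 µL to 5 mL of Drabkin's reagent, let conversion finish, and read at 540 nm against a hemoglobin standard. Before trusting the rig for this job, check it on blood mixed with its own lysate.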